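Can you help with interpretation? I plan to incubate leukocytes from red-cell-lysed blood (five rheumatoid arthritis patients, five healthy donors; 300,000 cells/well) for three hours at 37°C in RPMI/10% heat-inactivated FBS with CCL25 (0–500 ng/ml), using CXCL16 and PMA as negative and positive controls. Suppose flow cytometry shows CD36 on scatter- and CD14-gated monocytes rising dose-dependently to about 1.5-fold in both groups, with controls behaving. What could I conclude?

Red-cell lysis leaves a mixed leukocyte population with relatively little handling, and scatter and CD14 gating then let you read CD36 specifically on monocytes. Each donor's preparation is divided among the wells, so every CCL25 dose is compared with untreated cells that have the same history.

Could the lysing buffer or the other leukocytes have produced the rise? Lysis may shift baseline CD36 a little, but the zero-dose and CXCL16 wells share that exposure, the same neighbouring cells and the same three hours in culture. Neither factor can by itself create an increase that tracks CCL25 concentration. Other cells could relay part of the signal, but that would still be a response to CCL25, and matters only if you claim direct action on monocytes.

You could conclude that CCL25 dose-dependently increases monocyte surface CD36, by up to about 50% within three hours, in leukocyte cultures from both patients and healthy donors. The flat CXCL16 response argues against a general effect of adding chemokine, and PMA confirms that the cells and staining can register a rise. The similar increases indicate that the response is not specific to rheumatoid arthritis, although five donors per group cannot exclude a modest difference in its size. Report each donor's CD36 median fluorescence relative to their own untreated well, and test the dose trend with donor as the unit of replication.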